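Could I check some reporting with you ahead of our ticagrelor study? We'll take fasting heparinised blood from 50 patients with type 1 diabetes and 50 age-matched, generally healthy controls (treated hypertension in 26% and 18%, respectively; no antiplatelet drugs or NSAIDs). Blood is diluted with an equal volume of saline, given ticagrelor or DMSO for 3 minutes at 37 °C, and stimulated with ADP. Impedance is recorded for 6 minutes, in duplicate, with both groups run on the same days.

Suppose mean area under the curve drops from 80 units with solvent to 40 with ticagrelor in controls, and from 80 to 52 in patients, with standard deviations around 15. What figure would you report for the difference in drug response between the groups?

I'd report 50% inhibition in controls and 35% in patients, so the response to ticagrelor is 15 percentage points smaller in diabetes. In absolute terms, that is a fall of 40 units against 28, a difference of 12 units.

Both groups start at 80, so the two scales tell the same story. If the individual falls also have a standard deviation near 15, the standard error of the difference is about 3, giving a rough 95% confidence interval of 6 to 18 units. For the real interval, average the duplicates and compare each person's solvent-minus-drug change between groups.

I did wonder about the extra treated hypertension among patients, but that is 13 people against 9. For an eight-point imbalance to produce a 12-unit gap, hypertension or its treatment would have to shift the response by about 150 units, which is more than the entire signal. Dilution, incubation and run days are shared, so I'm comfortable calling this reduced inhibition by ticagrelor in vitro in the patients' blood.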